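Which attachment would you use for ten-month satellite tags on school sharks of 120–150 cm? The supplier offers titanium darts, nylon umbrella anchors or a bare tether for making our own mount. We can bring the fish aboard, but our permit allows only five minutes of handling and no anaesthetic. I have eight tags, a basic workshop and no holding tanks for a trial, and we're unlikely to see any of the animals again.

I would use the titanium darts, locked behind the cartilage supporting the first dorsal fin. They are quick to fit, and you cannot test whether a homemade mount damages tissue over months. Expect some early releases even so.

1. Order the smallest dart suited to your tag, on about 10–12 cm of sleeved, 130–180 kg monofilament.
2. Practise on a fishery carcass if possible, dissecting it to set your applicator stop, probably at 3–5 cm.
3. Cover the shark's eyes, irrigate its gills and make a small nick beside the fin base.
4. Insert the dart at about 45° towards the head, crossing the midline between the fin supports, well above the vertebrae.
5. Tug gently to seat it and check that the tag trails clear of the fin. Aim for three minutes aboard.

Umbrella anchors are better suited to larger fish with thicker muscle. If the carcass shows too little purchase for a dart, use a loose, sleeved monofilament loop through the thick front of the fin base, permit allowing. Avoid snug plates or straps, which can work through tissue.

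Put the tags on your largest lively, mouth-hooked fish, and enable premature release detection so that shed tags report promptly.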